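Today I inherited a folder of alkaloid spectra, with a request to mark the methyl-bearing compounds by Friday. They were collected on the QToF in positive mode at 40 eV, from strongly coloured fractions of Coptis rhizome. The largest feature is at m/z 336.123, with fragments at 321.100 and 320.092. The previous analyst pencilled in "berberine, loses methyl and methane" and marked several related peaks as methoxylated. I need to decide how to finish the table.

Those paired losses remind me of makaluvamines. In those and other pyrroloiminoquinones, the core seems able to rearrange and eject •CH₃ or CH₄ even when no methyl substituent exists. If I had that family in front of me, I would need formulas and CH₂-shifted core fragments, or reference matches, before marking anything as N-methyl.

But these fractions came from Coptis, whose major alkaloids are protoberberines. They have a different skeleton, and their methyl and methane losses are well understood as fragmentation involving methoxy groups. I have no reason to discard the earlier reading.

The numbers also fit. The berberine cation is calculated at 336.1230. Taking away 15.0235 gives about 321.100, and taking away 16.0313 gives about 320.092.

I will work through the remaining peaks as I normally would, fitting each precursor formula, noting these losses as support for methoxy groups, and comparing library spectra. Coptis contains isomers such as berberine and epiberberine, so individual names will stay putative until I have checked retention times against standards.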